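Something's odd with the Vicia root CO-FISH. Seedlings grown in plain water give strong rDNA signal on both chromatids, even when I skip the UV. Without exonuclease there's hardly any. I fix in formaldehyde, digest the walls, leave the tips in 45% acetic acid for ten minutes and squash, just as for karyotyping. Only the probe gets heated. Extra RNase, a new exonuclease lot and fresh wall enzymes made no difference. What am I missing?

The likeliest culprit is the 45% acetic acid. Acid removes purines from DNA, and exonuclease III is also an AP endonuclease, so it cuts at those abasic sites and digests onward from the cuts. That needs neither BrdU nor UV, and because both strands are damaged, it exposes target on both chromatids. It would explain why the signal depends on exonuclease and why a new lot changed nothing. You would never notice this damage in karyotyping.

Even four or five minutes at 45% can be enough, so I'd lower the concentration. Try 13% acetic acid/4% formaldehyde for 4 to 5 minutes in place of that soak. This is a fly testis recipe, and your prefixed roots may need less of either ingredient. If the water-grown control still gives signal, leave out the acid and squash in PBS or your enzyme buffer, then freeze off the coverslip. Formaldehyde-fixed tips are harder to flatten this way, so use just the meristem and tease it apart well. If spreading is poor, gently homogenize the fixed tips in chromosome isolation buffer, filter, and spin or dry the suspension onto slides, which works well for Vicia.

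The next possibility is nicking during wall digestion. Crude cellulase and pectinase can contain nucleases, so fresh enzyme doesn't exclude this. Shorten the digestion and include about 10 mM EDTA, washing it out thoroughly because exonuclease III needs magnesium. Old, unbuffered formaldehyde also turns acidic, so make it fresh in neutral buffer and fix cold for about 20 to 30 minutes.

To tell these apart, split one batch of water-grown tips after wall digestion and give them no acid, the 13% mix or your usual ten minutes in 45%. Run each with and without exonuclease, skip the UV, and image at the same exposure. Signal that rises with acid exposure confirms the acid, whereas strong signal with no acid points to digestion or fixation. Include deliberately denatured acid-free and 13% slides, so you know that a blank means intact DNA and not poor probe access. If signal survives all these changes, try another repeat, such as FokI in Vicia faba, since plant 45S rDNA can be unusually fragile.

Once the water-grown control stays dark through the full Hoechst, UV and exonuclease treatment, go back to the BrdU roots and use the shortest digestion that gives single-chromatid signal.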